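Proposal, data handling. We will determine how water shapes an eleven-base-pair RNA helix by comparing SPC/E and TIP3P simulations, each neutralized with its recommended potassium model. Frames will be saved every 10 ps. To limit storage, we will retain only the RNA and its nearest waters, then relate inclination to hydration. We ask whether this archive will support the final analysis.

Review. The archive preserves one of two things that differ between conditions. When only one candidate cause is recorded, it tends to receive all the credit, and the alternative can no longer be examined.

You would be discarding potassium, whose parameters change with the water. Any extra inclination in SPC/E would then look like a hydration effect.

That increase is mainly attributable to the SPC/E ion set, which places more K⁺ at phosphates and in the major groove, although this is not widely tested. Please retain every ion's coordinates, and reserve space for two diagnostic simulations with the ion sets interchanged, at unchanged box size and ion numbers. Count cations within roughly 3.5 Å of RNA, since equally concentrated ions can bind unequally. The final analysis should establish whether these counts and the central inclination follow the ion set before attributing anything to water.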